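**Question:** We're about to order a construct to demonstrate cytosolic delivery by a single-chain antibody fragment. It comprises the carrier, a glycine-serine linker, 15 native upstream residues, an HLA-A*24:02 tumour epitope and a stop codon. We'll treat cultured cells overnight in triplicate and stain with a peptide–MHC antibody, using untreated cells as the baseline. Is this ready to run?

**Best answer:** You would be claiming entry from something measured where the added protein already has access. Unless an assay distinguishes incorporated material from material lying on top, it overcounts. Biofilm imaging has this weakness: bacteria that simply settle are stained with the attached ones, making a feeble strain look respectable.

Your settlers would be fusions loading surface MHC-I directly. Antibody fusions carrying pp65 480–503 do this because they end at the epitope's anchor, as yours does. It isn't established for your epitope, but untreated cells won't reveal it, and you could report delivery that never occurred.

Order versions with native downstream tails too, say 7, 13 and 16 residues. The pp65 fix is about 480–516: the tail stops external loading, but must reach seven residues to be processed. Those lengths come from one epitope, so screen yours near 4 µM. Take the brightest construct after 18 hours at 37 °C that stays negative after three hours at 4 °C.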